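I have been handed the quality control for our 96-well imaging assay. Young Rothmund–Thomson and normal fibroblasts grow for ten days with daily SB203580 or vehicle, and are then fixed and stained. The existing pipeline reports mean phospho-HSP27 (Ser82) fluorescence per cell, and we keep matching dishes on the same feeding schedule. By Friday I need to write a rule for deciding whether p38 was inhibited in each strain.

This fluorescence arises whenever Ser82 is phosphorylated, whichever kinase is responsible. In Rothmund–Thomson cells the phosphorylation can persist despite p38 blockade, so a threshold set on normal cells could reject properly treated wells. The evidence is limited, so I will check every strain by blotting the matching dishes for total MK2, p38's immediate target. A strain passes when vehicle gives a doublet near 45–50 kDa and drug eliminates only the upper, activated band. No vehicle doublet means no verdict. I will trust the stain only where it agrees with that blot.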